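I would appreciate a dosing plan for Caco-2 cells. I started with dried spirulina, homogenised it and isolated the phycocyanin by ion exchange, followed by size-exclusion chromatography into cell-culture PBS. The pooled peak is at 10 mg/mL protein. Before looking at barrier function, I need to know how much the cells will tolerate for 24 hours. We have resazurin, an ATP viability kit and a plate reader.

Your last column has already transferred the protein into PBS. Crude lysates of dried algae can appear overly toxic because soluble residues, possibly cultivation salts, accompany the biomass into the extract. Those preparations call for washing the powder before disruption. Size exclusion separates such small solutes from phycocyanin, so you can use your present stock in an ordinary dose-response experiment.

1. Sterilise the stock through a low-protein-binding 0.22 µm filter and measure its concentration again. Keep it cold and dark.
2. Seed the cells evenly and grow them to the maturity you will use for the barrier work, since sensitivity can change with differentiation.
3. Prepare eight threefold dilutions, with a top final concentration of 1 mg/mL. The stock volume needed equals the target concentration multiplied by the final volume, divided by the stock concentration. At 10 mg/mL, the top dose takes 10 µL per 100 µL well.
4. Bring every treatment to the same PBS content, here 10%. Include a matching vehicle control, untreated cells and a detergent-killed control, with at least three wells per condition.
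5. Incubate for 24 hours and inspect the monolayers for rounding or detachment.
6. Replace the treatment with fresh medium and use the ATP kit. Phycocyanin is coloured and fluorescent, so it can interfere with resazurin readings. Include cell-free blanks handled the same way.
7. Subtract the blanks and express each signal as a percentage of the vehicle control. Decide your acceptance threshold beforehand, for example 90% with normal morphology.
8. Repeat on three separate days, adding closer concentrations wherever viability begins to fall.

Take about half the highest tolerated concentration into the barrier assay and confirm viability on the inserts. If no dose causes damage, report that the preparation was tolerated up to the highest concentration tested. Express the result per mass of isolated protein.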